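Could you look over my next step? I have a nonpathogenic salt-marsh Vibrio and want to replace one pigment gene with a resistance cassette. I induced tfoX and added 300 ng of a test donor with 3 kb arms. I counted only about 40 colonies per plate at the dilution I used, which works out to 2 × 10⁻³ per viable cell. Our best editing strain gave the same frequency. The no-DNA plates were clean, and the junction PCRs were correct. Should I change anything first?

Go ahead with your current plasmid. A shortage of the second competence regulator, QstR, is worth testing when an isolate transforms poorly despite tfoX induction. Yours already matches your best strain once dilution is accounted for, so adding qstR is unlikely to help.

Build the pigment-gene donor with 3 kb arms from this isolate, induce as before, and add 300 ng. Keep the no-DNA control and viable counts, and plate a less dilute sample if you want more colonies. Restreak several, then confirm both junctions and loss of the original gene.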